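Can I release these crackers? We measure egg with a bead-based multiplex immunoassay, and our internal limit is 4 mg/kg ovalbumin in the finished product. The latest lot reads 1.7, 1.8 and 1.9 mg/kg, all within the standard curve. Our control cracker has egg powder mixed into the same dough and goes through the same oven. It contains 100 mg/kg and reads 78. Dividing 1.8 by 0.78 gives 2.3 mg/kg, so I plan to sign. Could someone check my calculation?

The fraction of an allergen that an immunoassay recovers from baked food can fall steeply as its concentration falls, even with an identical dough and bake. Beads, like ELISA wells, detect only protein that is extracted and still recognised by the antibodies. Recovery of about 80% at your control's level can become 35–40% at a few mg/kg, so your estimate could be about half the true content. Tight replicates cannot reveal this, and neither can standards that were never baked in your crackers.

Your lot fails if recovery is below 1.8/4, or 45%. That is plausible, so hold it and do the following.

1. Make a blank and references at about 2, 4, 8 and 20 mg/kg. Add the egg powder before baking, as a diluted premix so that it spreads evenly.
2. Calculate each true concentration as milligrams of ovalbumin added divided by kilograms of finished crackers, which allows for the water lost in the oven.
3. Extract every level several times and run the extracts with your lot. Divide each mean reading by its true concentration to get recovery. Use one factor only across levels where recovery proves flat.
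4. Elsewhere, find the two references whose readings, y1 and y2, enclose your sample's reading, y. With true concentrations c1 and c2, content is c1 + (y − y1)(c2 − c1)/(y2 − y1). Do not extrapolate below the lowest egg-containing reference.
5. Check the curve with a separately prepared 4 mg/kg reference. Release only if the lot reads below it by more than the measurement uncertainty.

Routine LC-MS/MS may be too insensitive to arbitrate at this level. The evidence for the decline comes from a narrow range of ELISA work and its cause is unsettled, so treat my percentages as grounds for holding the lot. Your own references will show what happens on beads.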